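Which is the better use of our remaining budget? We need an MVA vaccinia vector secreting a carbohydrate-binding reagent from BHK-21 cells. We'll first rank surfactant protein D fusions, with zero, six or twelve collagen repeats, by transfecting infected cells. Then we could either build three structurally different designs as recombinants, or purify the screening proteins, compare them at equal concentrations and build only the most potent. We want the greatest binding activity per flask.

Look at where each option makes its decision. One decides in the system you will use, and the other in a substitute. A substitute can be right about what each molecule does and wrong about how many you will get, and total activity depends on both.

For you, the substitute is expression from plasmids. Equalising concentrations would sharpen your estimate of potency while telling you nothing about yield from the MVA genome. You might pay for an excellent protein that your vector barely makes.

There is a specific reason for suspicion. In Copenhagen-strain vaccinia and HeLa cells, twelve-repeat fusions can head the plasmid ranking but be poorly expressed by recombinants, leaving a collagen-free fusion with a flexible linker well ahead. Identical cassettes don't prevent this, and the cause hasn't been identified. Whether it happens with MVA, your partner or six repeats is untested.

So spend the money on three viruses. Screen with and without a linker after the coiled coil, and reserve one place beside the winner for the best collagen-free design. Infect BHK-21 cells in parallel with sequence-verified, titred stocks, keeping multiplicity and harvest time equal. Find the dilution of each supernatant that gives a fixed, unsaturated signal, and run saved screening samples too, which should show whether the order has changed. Let the recombinants' reproducible activity per volume make the choice.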